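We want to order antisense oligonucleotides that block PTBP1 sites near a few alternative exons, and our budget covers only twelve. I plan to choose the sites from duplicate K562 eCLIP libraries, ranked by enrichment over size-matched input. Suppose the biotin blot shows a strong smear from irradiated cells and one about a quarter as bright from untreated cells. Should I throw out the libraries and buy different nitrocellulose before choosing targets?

Hold on to the libraries. Some nitrocellulose gives signal from K562 immunoprecipitates without crosslinking, and input-normalized profiles generally survive it well. A tenth of the crosslinked intensity is more usual, though, so a quarter deserves a follow-up before you spend the budget.

First confirm that the two lanes represent equal cell numbers, on the membrane used for libraries, measured only where you cut. If the ratio remains over about a fifth, an approximate trigger and no proof of bad data, make pulldown and input libraries on a lower-background product.

Next, correlate fold-enrichments and compare significant peaks between products, taking your duplicates as the benchmark. Look at both measures, because for an occasional protein the peak calls shift while enrichments still track each other.

Switching outright might cost you something. A membrane with a fainter control may shed more of its own RNA into the libraries, particularly the inputs. If the products agree about as well as your duplicates, keep the original data and order against twelve sites strongly enriched on both.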